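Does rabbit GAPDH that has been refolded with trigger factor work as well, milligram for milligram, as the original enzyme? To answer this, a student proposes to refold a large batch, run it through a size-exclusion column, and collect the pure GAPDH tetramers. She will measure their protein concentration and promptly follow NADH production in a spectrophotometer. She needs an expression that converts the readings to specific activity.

The customary initial-rate calculation assumes a constant amount of active enzyme, and fails if that amount grows. By Beer's law, dA/dt = εlkT(t), where ε is NADH's absorptivity, l the path length, k the turnover per tetramer and T the tetramer concentration. When trigger factor holds largely folded monomers, T rises during the assay, producing a lag.

Here the column supplies assembled tetramers, so T(t) = T(0). For assay volume V and enzyme mass m, specific activity is (dA/dt)V/(εlm). Insert the initial slope and compare directly with native enzyme.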